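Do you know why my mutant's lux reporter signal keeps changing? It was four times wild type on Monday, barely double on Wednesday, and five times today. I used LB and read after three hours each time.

My best bet is that the cultures are at different growth stages at three hours. Lux output depends on metabolism as well as promoter activity, and it can change sharply as growth slows in LB. Start both strains from fresh overnights of the same age, dilute to an OD600 of about 0.02, and compare luminescence per OD at the same density, around 0.3 to 0.4.

Next is handling at the read. Luciferase needs oxygen and is sensitive to temperature, so the signal drifts as cultures sit. Use equal volumes, shake just before reading, and keep the delay and temperature constant. A dim wild type can also make the ratio jump, so subtract a medium blank and leave empty wells between strains in an opaque plate. Finally, LB varies between batches, so stick to one.

Look at your three days' raw numbers first. Differing ODs point to growth stage, while wild-type counts near the blank point to background noise. Then run three colonies of each strain, reading OD and light every 15 minutes. If the curves agree when plotted against OD, timing was the problem. If mutant colonies disagree, restreak from the freezer and check reporter retention. If only the days disagree, try a defined medium.

The mutant was higher every time, so the direction of the effect looks consistent.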